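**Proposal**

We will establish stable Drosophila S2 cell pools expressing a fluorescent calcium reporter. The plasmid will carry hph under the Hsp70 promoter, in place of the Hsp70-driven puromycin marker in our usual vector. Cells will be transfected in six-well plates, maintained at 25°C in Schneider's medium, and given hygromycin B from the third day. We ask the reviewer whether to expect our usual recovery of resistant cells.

**Review**

I would not count on it. The proposal swaps the protein while continuing to rely on whatever an unstimulated promoter happens to produce. Different proteins can be needed in very different amounts, so a background level that serves one may not serve its replacement.

Whole flies give reason for caution. There, unheated Hsp70 can provide puromycin resistance but fail to provide hygromycin resistance from the same genomic site, probably because the output is too low for that marker. For S2 cells this is only a suspicion, and their many integrated copies may compensate. If it applies, you will recover fewer cells, perhaps mainly those with high copy numbers, and may wrongly blame transfection or reporter toxicity.

Please establish whether hph needs induction while you establish the dose. Split transfected and mock-transfected cells across a hygromycin series, including vehicle, and heat half of the plates. The fly regimen is 37°C for 30 minutes every two days for a week. That is only a starting point for cultures, where I would give the first pulse before adding drug. Compare each well with vehicle under the same heat treatment. Better survival of transfected cells after heating, at a dose that still kills all mock cells, would show that induction belongs in your protocol.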